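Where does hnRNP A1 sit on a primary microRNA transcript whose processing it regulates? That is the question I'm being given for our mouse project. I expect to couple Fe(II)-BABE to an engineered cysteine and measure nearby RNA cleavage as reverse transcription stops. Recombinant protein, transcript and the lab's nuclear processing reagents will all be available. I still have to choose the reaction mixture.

I shouldn't assume that purity gives the best contrast. With PTB on FAS pre-mRNA, specific cutting persists in dilute HeLa nuclear extract and is reportedly clearer. Whether my protein benefits needs testing.

I'll pair a purified reaction with one containing 9% nuclear extract, 1 mM ATP and 20 mM creatine phosphate, at matched RNA and conjugate levels. Each normalized lane gets divided by its own mock-conjugated, cysteine-free control. Changed patterns will need checking with mutants. I'll switch to extract only if the cuts repeatedly emerge more clearly from background.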